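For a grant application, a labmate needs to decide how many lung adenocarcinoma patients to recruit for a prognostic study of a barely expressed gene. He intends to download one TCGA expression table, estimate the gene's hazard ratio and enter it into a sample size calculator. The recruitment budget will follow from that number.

Estimate the effect from both GDC STAR and legacy RSEM values, naming the primary before examining survival. For LHFPL5, these sources rank patients differently enough to alter a survival conclusion. Other weak genes may or may not follow, so his budget could hinge on the download.

He should standardize both in the same patients, fit identical Cox models, and report both hazard ratios with intervals, the Spearman correlation and the fraction crossing the median. He should then base recruitment on the primary estimate and show what the other would require.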